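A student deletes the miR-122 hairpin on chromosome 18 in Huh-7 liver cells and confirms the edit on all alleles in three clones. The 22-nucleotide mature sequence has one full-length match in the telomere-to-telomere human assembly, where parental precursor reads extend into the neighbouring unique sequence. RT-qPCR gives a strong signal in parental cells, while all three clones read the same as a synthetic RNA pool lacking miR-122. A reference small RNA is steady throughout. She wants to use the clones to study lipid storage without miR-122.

**Question 1. When can a correctly deleted microRNA gene leave the mature RNA behind?**

This can happen when another locus produces the same sequence. Older assemblies contain little of the ribosomal DNA, so a short RNA from those repeats could have been annotated at a chance match elsewhere. Human miR-1275 and miR-4466, for example, are listed on chromosome 6 but also match transcribed ribosomal repeats. Such a match only identifies a candidate, because transcription does not demonstrate mature RNA production. Indeed, miR-1275 signal can vanish once its annotated gene is removed. Laboratories have reached differing conclusions, so check your own case by searching a complete assembly and measuring the RNA after editing.

**Question 2. Is there reason to expect a second source here?**

There is none. The mature sequence occurs just once in an assembly that includes the ribosomal repeats, and the precursor reads tie production to that same place. Its length is also reassuring. Expected chance matches number about 2G/4^L, where G is genome size and L is sequence length. With 3.1 billion bases and 22 nucleotides, this is about 0.0004, compared with about 0.4 for a 17-nucleotide RNA. The share expected to survive deletion is mature output from other sources divided by total mature output. With no other source, it is zero.

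**Question 3. How should she interpret the clones and proceed?**

She should accept them as ordinary knockouts. Sequencing shows that no intact allele remains, and the parental signal shows that the assay works. The steady reference argues against failed extraction, while agreement with the blank shows that mature miR-122 is undetectable. Realigning to ribosomal DNA or collecting nascent RNA data would add nothing to this decision. She can grow the three clones alongside parental cells under matched conditions, measure lipid storage, and look for an effect that all three share.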